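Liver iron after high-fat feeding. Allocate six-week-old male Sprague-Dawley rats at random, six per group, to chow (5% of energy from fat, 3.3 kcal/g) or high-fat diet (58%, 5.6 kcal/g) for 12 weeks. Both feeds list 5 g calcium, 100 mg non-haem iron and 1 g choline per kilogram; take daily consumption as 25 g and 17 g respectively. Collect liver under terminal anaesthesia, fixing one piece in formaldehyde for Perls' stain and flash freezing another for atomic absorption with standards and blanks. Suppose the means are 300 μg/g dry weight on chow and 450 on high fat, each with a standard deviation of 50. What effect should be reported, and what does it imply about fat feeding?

The difference between means is 150 μg/g dry weight. With six rats per group and a standard deviation of 50, its standard error is about 29 μg/g, giving t of about 5.2 on ten degrees of freedom.

Greater iron intake could raise liver iron without any effect of fat, but the feed figures point the other way. Chow supplies 2.5 mg daily and the high-fat diet 1.7 mg, which is 32% less, even though energy intake rises from about 83 to 95 kcal. Both contain non-haem iron at the same calcium-to-iron ratio, so neither haem supply nor calcium competition offers a good explanation. Extra iron intake can be dismissed.

The denominator also deserves a check, because dry liver includes lipid. For an unchanged amount of iron to appear 50% more concentrated, total liver dry mass would have to fall by a third. High-fat feeding generally maintains or increases that mass, and accumulated fat dilutes the iron. This would tend to understate the increase per unit of lean tissue, and would not create it.

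The result to report is that 12 weeks of high-fat feeding raised liver iron concentration from 300 to 450 μg/g dry weight, an increase of 50% or 150 μg/g (95% confidence interval about 86 to 214, p below 0.001). Because this occurred despite lower iron intake, it implies that the diet altered iron absorption, retention or distribution to the liver. Perls' stain can locate any stainable deposits, although staining may be faint at these concentrations. The effect belongs to the high-fat diet as fed, since the design does not separate fat itself from the extra energy or the ingredients it replaced.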